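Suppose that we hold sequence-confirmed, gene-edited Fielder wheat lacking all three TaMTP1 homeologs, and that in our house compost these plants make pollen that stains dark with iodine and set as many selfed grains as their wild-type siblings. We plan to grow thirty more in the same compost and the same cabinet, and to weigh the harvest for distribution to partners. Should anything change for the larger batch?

Selfed grain forms only when pollen and pistil both work. In EMS-derived Cadenza triple knockouts, the zinc in compost disables both, which is why an untested wheat knockout is best started in low-zinc sand and perlite. That sterility is not established for other cultivars or alleles.

For your line, starch-filled pollen and wild-type seed set show directly that both organs function in the very compost you will use. The next batch has the same genotype and conditions, so sow all thirty in the house compost as usual.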